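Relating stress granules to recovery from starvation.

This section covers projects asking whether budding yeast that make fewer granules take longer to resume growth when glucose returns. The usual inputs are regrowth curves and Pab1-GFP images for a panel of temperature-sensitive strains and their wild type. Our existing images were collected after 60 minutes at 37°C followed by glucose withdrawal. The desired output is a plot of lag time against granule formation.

Collect both measurements again using about 10 minutes in medium prewarmed to 37°C. A full hour can inhibit granule formation even in wild type, so the existing counts may reflect the pretreatment more than the mutations.

1. Run wild type through the assay after 0, 10, 20, 30 and 60 minutes of heat, because the onset of inhibition is poorly mapped. Keep only holds whose response resembles that of unheated cells.
2. Split mid-log 25°C cultures and shift half of each, so every strain has its own baseline.
3. Wash into temperature-matched medium with or without glucose and image at 10 minutes. If wild-type foci are scarce, use a briefer or cooler hold. Extra starvation is no remedy, as granules may be dispersing by half an hour.
4. Count at least 100 cells blind in each of three biological replicates. Subtract the fed percentage with foci from the starved percentage to remove background.
5. Plot each strain's shift-dependent changes relative to wild type's, since heat may affect regrowth too.
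6. Reassay apparently normal alleles after an hour at 33°C, and flag them as unresolved until inactivation is confirmed.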